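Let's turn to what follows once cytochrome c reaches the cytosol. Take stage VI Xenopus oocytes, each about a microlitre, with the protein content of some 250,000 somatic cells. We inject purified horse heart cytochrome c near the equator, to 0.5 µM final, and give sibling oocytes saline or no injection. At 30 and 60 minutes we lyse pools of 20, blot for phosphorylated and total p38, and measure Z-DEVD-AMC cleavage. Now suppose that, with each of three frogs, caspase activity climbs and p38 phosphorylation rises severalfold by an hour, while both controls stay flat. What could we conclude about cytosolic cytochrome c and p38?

The blot reports phosphorylation of the p38 activation loop, and normalising to total p38 separates this from changes in loading or abundance. The fluorescence assay reports cleavage after DEVD, mainly by caspase-3-like enzymes. If cytochrome c had no effect, both signals should resemble those of the saline-injected siblings.

One alternative is injection stress, since p38 responds to wounding and osmotic disturbance. Saline-injected oocytes experience the same puncture and, with matched volumes, the same swelling, yet they stay flat. The protein itself amounts to about 0.5 pmol, or 6 ng, per oocyte. That is negligible osmotically and tiny beside the tens of micrograms of soluble protein already present.

A second possibility is that the preparation generates the signals directly. Cytochrome c is not a protease, and although its haem can catalyse chemiluminescence, it runs near 12 kDa, far from p38. At this concentration, further diluted on lysis, it would barely affect AMC fluorescence and could only reduce it by absorption. A contaminant or haem redox chemistry could conceivably stress the cell, but would need to be potent at a very small dose. The accompanying caspase activation is exactly what cytochrome c acting through Apaf-1 should produce. Yeast cytochrome c, which activates vertebrate Apaf-1 poorly, would help test that route.

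The reasonable conclusion is that introducing cytochrome c into the cytosol is sufficient to induce both caspase-3-like activity and activating phosphorylation of p38 within an hour in stage VI oocytes. Thus p38 can lie downstream of cytochrome c. These pooled measurements do not show whether every oocyte responds, whether caspases cause the phosphorylation, or whether p38 contributes to death. Co-injecting a caspase inhibitor would be the direct next test of the order of events.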